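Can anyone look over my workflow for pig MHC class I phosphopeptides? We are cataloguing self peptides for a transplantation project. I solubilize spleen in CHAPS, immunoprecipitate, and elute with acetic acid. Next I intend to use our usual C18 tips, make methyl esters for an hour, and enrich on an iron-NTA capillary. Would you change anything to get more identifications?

Your biggest improvement is probably a polyhydroxyethyl aspartamide HILIC tip. Water-loving peptides can slip through C18, whereas detergent and polymers follow your sample and weaken its signal. Bind and rinse in 90% acetonitrile/20 mM ammonium formate, pH 3, and recover with 50% acetonitrile/0.2% acetic acid. Support for this switch is thin, so run half a preparation each way.

Spleen also releases plenty of capillary-clogging DNA, so include Benzonase (100 U/mL) and MgCl₂ (2 mM) when solubilizing. Finally, cut esterification to two 15-minute rounds, which gives nearly complete conversion with fewer byproducts.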